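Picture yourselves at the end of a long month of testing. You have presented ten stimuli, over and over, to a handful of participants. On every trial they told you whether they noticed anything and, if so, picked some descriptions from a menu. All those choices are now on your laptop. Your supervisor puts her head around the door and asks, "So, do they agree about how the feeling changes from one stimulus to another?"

Your first instinct will be to correlate their word frequencies. But imagine that I go from "dull" to "sharp" at the fifth stimulus, and you go from "soft" to "prickly" at the very same place. We agree perfectly about where the change happens, and the correlation gives us no credit. Would subtracting each word's baseline help? No, because my change would still sit in my two columns, and yours in yours.

So ask how far apart two stimuli are in my words, ask the same in your words, and compare those distances. That is the move to remember.

Here is the recipe. Drop the trials where nothing was noticed, and give each participant a table of proportions, with stimuli down the side and words across the top. Run principal components on each table separately, centered but not standardized, keeping 95% of the variance. This is tidying, and it barely alters the answer. For each pair of stimuli, take the square root of the summed squared score differences. Divide by the largest distance, and average if someone has several matrices.

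Ten stimuli give you 45 unique distances. Leave out the diagonal, since everybody's zeros match automatically. Now correlate those 45 numbers between every two participants and take the mean. Show the word correlation beside it as a measure of shared vocabulary.

How much should you trust your number? Jackknife participants for an interval. Shuffle stimulus labels, rows and columns together, for a chance level. Correlate distances from random halves of each person's trials, and use 2r/(1+r) as their reliability. Plot the matrices and recalculate within clusters, because one obvious divide can carry everything. Regress distances on stimulus differences to see whether intensity explains them.

Finally, you have not shown that people feel identical things. Validation of this approach is thin, so compare it with direct dissimilarity ratings if you can.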